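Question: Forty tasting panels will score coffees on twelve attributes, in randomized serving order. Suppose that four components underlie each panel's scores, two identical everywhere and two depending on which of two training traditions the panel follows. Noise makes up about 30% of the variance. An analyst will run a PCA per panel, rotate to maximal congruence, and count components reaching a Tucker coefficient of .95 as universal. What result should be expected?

Model answer: The procedure estimates one structure many times over and then demands near-perfect agreement among the copies. Every copy, though, contains error from its own data. Rotation can realign axes, but it cannot remove that error, and it may leave common and specific directions entangled.

The copies here are the panels' loadings for the two universal components. Their true congruence is 1, but their estimated congruence will be lower. Even with this most favourable rotation, the cutoff can often be missed, especially if each panel scores only a modest number of coffees. The analyst may well count too few universal components and credit training with differences that do not exist.

A coefficient such as .89 is thus weak evidence against sharing. The analyst should standardize within panels and fit them simultaneously, with some loading columns identical for everyone and the remainder specific to each tradition. Explained variance should be recorded for zero to four specific components. It should climb clearly up to two and then flatten, showing that holding the other two in common costs almost no fit.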